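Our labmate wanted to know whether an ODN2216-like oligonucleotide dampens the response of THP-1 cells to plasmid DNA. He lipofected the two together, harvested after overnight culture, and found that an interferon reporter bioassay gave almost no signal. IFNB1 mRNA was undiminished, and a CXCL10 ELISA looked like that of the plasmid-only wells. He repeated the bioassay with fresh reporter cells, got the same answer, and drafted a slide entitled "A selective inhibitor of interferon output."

The slide's claim is premature. Lipofected G-rich DNA can sharply reduce global translation and viability in monocytes while CXCL10 mRNA moves onto heavier polysomes and its secretion continues. His one reassuring protein may be the exception, so he needs to measure translation itself.

1. Set up untreated cells, plasmid plus oligonucleotide, and plasmid plus an equal mass of a control with thymines in place of the terminal guanines. Measure viability, and try several oligonucleotide batches, since some also lower interferon mRNA and CXCL10.

2. Make polysome profiling the priority. Around eight hours after transfection, add 100 µg/ml cycloheximide, resolve cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Depleted polysomes mean global shutdown.

3. Collect about four fractions and give each the same amount of foreign RNA before extraction. Run RT-qPCR, calculate 2^(Ct_spike − Ct_target), and divide by that transcript's sum across fractions. Lighter IFNB1 with heavier CXCL10 indicates selective escape. Follow endogenous transcripts, because reporters carrying CXCL10 untranslated regions can miss this behavior.

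4. If gradients are unavailable, give 1 µg/ml puromycin for ten minutes at about six hours, then compare an anti-puromycin blot with total protein staining. This answers only the global question.

5. Test retention by measuring interferon in lysates, with brefeldin A as the positive control. Test delivery by complexing the two DNAs separately. Add cycloheximide at several times during stimulation; if both cytokines decline similarly, a head start is unlikely to explain the CXCL10.

Unchanged eIF2α or S6 phosphorylation would not exclude shutdown. Any rescue needs mRNA and puromycin measurements, since caspase inhibition can restore IFN-β by raising its mRNA while translation stays impaired.

The sensor and escape mechanism are unknown, as is whether shutdown causes or follows death. Should translation prove intact, he can turn to secretion, protein stability and bioassay interference.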